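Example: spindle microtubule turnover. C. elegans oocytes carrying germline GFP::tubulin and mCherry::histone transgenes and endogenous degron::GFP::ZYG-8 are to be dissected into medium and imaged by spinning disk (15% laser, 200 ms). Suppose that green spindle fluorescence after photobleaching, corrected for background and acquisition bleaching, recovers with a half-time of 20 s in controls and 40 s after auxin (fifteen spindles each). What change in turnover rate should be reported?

For approximately single-exponential recovery, the rate constant is ln 2 divided by the half-time. This gives 0.693/20 = 0.035 per second in controls and 0.693/40 = 0.017 per second after auxin.

ZYG-8 also carries GFP, so could removing a rapidly exchanging green protein explain the slower recovery? If tubulin really had a 40 s half-time in both groups, it would be only 29% recovered at 20 s. Even with instantaneous exchange, ZYG-8 would have to supply roughly 30% of the recovering control signal to bring that to 50%. Tubulin is the bulk material of the spindle and the germline transgene labels it brightly, whereas ZYG-8 is a regulator expressed at its endogenous level and should be far dimmer at the same settings. Its contribution is very unlikely to approach that share, so the recovery can be read as tubulin exchange.

The result to report, with confidence intervals from the fifteen spindles per group, is that ZYG-8 depletion slows spindle microtubule turnover about twofold, from 0.035 to 0.017 per second, a 50% decrease.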